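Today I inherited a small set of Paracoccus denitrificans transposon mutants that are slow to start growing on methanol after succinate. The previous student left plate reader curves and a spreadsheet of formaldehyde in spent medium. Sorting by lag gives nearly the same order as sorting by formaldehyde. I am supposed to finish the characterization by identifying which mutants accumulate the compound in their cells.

The matching order is tempting, but would it look different if these mutants were just bad at holding on to metabolites? They could still lag and enrich the medium severalfold, with ordinary internal levels and no deaths. Only the cells themselves can settle this.

Tiny wells won't supply enough material. I need flasks seeded around OD600 0.2, including wild type, which may spike too. Sampling every two to three hours should catch early peaks.

Each time, I'll plate dilutions, pellet 5 mL and draw off every drop for Nash and formate assays. I'll bead-beat the pellet in a small, recorded buffer volume, chilling between rounds. Cleared lysate gets an equal volume of 34 mM Purpald for 20 minutes, then periodate, then a 550 nm reading against fresh standards. The internal value is lysate concentration × buffer volume ÷ (cell number × mean cell volume).

I'll call a mutant an accumulator only if it exceeds wild type internally, and suspect toxicity if viability also drops. Methylobacterium benchmarks may not transfer, so I'll pilot sensitivity and spike recovery here.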